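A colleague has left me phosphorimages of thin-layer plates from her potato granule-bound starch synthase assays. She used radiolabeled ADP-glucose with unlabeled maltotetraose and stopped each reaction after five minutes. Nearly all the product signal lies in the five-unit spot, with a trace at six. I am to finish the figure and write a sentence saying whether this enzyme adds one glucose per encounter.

These plates only describe short chains. The barley enzyme also looks distributive there, yet appears processive from about eight units. That evidence is indirect, so I need to find potato's behavior myself.

I will measure rates k across the available lengths at equal, subsaturating molarity. Then I will run an acceptor beyond any jump, probably nine units, beside maltotriose, using 5 mM acceptor and 7.5 mM donor. Sampling will run from a few percent conversion and stop before donor exhaustion allows reversal.

Radioactivity exaggerates longer products, so I must divide each spot's signal by its number of added glucoses to count chains. Unused acceptor follows by subtraction.

I will compare both series, at equal glucose incorporation, with the distributive model dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the molar concentration of length n, varying the unmeasured rates. An unexplained early tail would be suggestive. A fraction of multiply extended products that stays positive on extrapolation to zero conversion would support processivity. My sentence will specify the lengths it covers.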